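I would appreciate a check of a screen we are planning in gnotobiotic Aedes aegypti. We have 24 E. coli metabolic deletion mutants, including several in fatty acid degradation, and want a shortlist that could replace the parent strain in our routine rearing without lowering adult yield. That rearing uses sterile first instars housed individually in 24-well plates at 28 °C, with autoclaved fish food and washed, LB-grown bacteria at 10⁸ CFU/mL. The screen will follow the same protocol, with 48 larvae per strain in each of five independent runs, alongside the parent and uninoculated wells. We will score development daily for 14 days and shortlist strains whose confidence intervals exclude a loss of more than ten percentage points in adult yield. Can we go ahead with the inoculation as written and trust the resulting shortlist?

We should first ask whether the inoculum could hide a defect. Bacteria grown in LB bring stored nutrients with them, and at 10⁸ CFU/mL a mutant might support larvae even if it grows poorly in the wells. Fish food could also supply whatever a mutant cannot make. Both would matter if we were asking which bacterial pathways mosquitoes need. But we want replacements for routine rearing, which uses the same inoculum and food, so a strain that succeeds with that help still counts.

Could the fatty acid degradation mutants change larval lipid stores or slow development? They might, but we are scoring daily and counting adults, so any effect on yield by day 14 is captured. We would simply be making no claim about fecundity or other adult traits.

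Could contamination rescue a poor strain? The uninoculated wells should reveal a general sterility failure, since larvae without bacteria should stall under ordinary rearing conditions. Individual housing and five independent runs also make it unlikely that a stray contaminated well decides the result.

Do we have enough larvae? We have 48 × 5 = 240 per strain. If both strains yield 90%, the standard error of their difference is √(2 × 0.9 × 0.1/240), about 2.7 percentage points, giving a 95% interval of roughly ±5.4 points. Lower yields or variation between runs would widen that, but our rule then tends to omit good strains rather than admit bad ones. With 24 comparisons, a borderline strain could slip through, while a seriously poor one is very unlikely to.

So we can go ahead with the inoculation as written. We can be fairly confident that the shortlisted strains will keep adult yield within ten points of the parent under our routine conditions, because those are the conditions we are testing.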